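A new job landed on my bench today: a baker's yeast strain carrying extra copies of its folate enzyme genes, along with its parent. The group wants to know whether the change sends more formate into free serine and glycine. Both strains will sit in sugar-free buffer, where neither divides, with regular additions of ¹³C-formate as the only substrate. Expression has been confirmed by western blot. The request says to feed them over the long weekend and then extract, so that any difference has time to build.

Would it build, though? These pools are constantly replaced. With only formate for energy, both strains will probably starve, and their old unlabelled carbon could wash out the very difference I want, however faithfully I feed them.

So I'll make the comparison after roughly 24 hours. At each addition I'll work out formate used per hour per unit of cell density, and if either strain slows abruptly, I'll extract both then. One day is only a lightly supported guide from Komagataella. Spare flasks left until day three will show whether baker's yeast loses label too.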